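Detergent clearing is meant to take the lipids out of fixed brain, so that MRI before and after shows their contribution to contrast. Nearly all the contrast goes. But the tissue also swells and can lose iron, so charging everything to lipids probably overestimates them.

My other reading concerns a membrane protease that raises a partner's abundance. Mutating its catalytic aspartates ends the effect, which suggests cleavage, except that the same residues support protective binding. The mechanisms are unrelated, but each intervention subtracts more than its label says.

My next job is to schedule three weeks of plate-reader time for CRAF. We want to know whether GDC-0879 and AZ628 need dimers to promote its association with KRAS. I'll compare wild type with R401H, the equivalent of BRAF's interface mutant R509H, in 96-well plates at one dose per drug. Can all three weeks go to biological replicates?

R401H is my detergent, or my aspartate mutation, and dimerization is what I mean to subtract. If drug affinity goes too, I'll overrate the dimers. In BRAF it does: R509H weakens binding of type I compounds such as GDC-0879 about four- to sevenfold, while sparing type II. For CRAF that is only a suspicion, and I can't borrow the number. Nor do I have a cleaner mutant ready, as the protease workers do.

So week one goes to binding. I'll titrate each drug against a fluorescent tracer on both purified CRAF domains, find the tracer's Kd for each, and calculate Ki = IC50 / (1 + [tracer]/tracer Kd), keeping protein well below the IC50. Week two goes to cellular dimerization, with higher doses if affinity falls. Replicates come last, and I'll attribute a missing response to missing dimers only for a drug that binds R401H normally and no longer pairs it.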